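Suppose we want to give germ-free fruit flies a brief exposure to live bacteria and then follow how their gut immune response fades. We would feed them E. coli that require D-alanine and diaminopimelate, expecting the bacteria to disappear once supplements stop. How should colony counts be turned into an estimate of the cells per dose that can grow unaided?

Plate N viable cells on medium m lacking a precursor. If a fraction f(m) can form colonies there, the expected count is N × f(m). The fully supplemented version of m estimates N, so f(m) is the selective count divided by the supplemented count, each corrected for dilution. Zero colonies has probability exp(−N × f(m)), which reaches 5% at about f(m) = 3/N, giving the 95% upper bound.

This division removes the number plated, but the dependence on medium remains. For some of these E. coli, f without D-alanine is roughly ten times greater on brain-heart infusion agar with sucrose and magnesium than on LB. An LB value can thus understate escape.

Measure f on both, using washed independent cultures and withholding the precursors singly and together. Count to a plateau, and admit only colonies that regrow under the same selection.

For a dose of D cells, the planning estimate for each condition is D × max(f on LB, f on infusion agar), using confirmed values. Report both frequencies, plan with that maximum, and accept the strain once it demonstrably clears from flies.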